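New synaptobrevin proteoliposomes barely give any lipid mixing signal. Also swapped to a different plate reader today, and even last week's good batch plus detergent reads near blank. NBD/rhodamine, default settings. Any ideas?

Suspect the reader settings first. Detergent should make a good batch bright by relieving NBD quenching, so you can't judge the new proteoliposomes yet.

1. The wavelengths are probably wrong. Select fluorescence intensity with excitation near 460 nm and emission near 535 nm, using bandwidths around 20 nm. A 485/535 fluorescein filter set also works. Check that the dichroic matches.
2. The gain may be too low. Set it so that the old batch in about 0.5% Triton or dodecyl maltoside reaches 70 to 80% of full scale, then fix it for the run.
3. The optics may not match the plate. Use top reading for solid black plates, and check the plate definition, selected wells and focal height.

The quickest test is to read that same plate on the old reader or a fluorometer. If it is bright there, copy those settings. If it is blank on both, make a fresh well and check the dilution and that you added the labelled vesicles. Dilute fluorescein is a handy independent test of the reader.

Once that works, run both batches against the same t-SNARE liposomes at 37 °C, normalised to detergent. A weak detergent signal from the new batch alone suggests poor lipid recovery. A strong one without mixing calls for checking synaptobrevin incorporation by flotation and a gel.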